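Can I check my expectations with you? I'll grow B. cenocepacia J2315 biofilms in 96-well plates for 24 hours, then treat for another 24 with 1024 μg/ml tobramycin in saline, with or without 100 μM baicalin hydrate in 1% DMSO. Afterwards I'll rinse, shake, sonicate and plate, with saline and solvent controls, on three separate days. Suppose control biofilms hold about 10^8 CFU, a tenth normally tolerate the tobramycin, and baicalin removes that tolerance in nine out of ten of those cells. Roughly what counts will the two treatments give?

Your assumptions give two successive tenfold drops. A tenth of 10^8 cells survive tobramycin, and if baicalin sensitises nine in ten of those, one hundredth of the original population remains. What matters then is whether anything else differs enough between the wells to distort that comparison.

DMSO is one candidate, if it accompanies only the baicalin. It can affect membranes and scavenge radicals, so it could shift aminoglycoside killing, and a solvent-only well would not reveal that interaction. To erase your effect, though, it would need to raise survival tenfold, which is unlikely at 1%. Putting the same DMSO in the tobramycin-only wells makes the comparison direct.

Recovery could also differ. Baicalin may loosen the biofilm, so more cells leave in the rinse or clumps break up more readily during sonication. Those effects push counts in opposite directions, and detachment would need to remove about 90% of the survivors to mimic your predicted result. That is a lot to expect from 100 μM on an established biofilm, and a baicalin-only well would reveal any large loss.

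Finally, only the treated samples can carry tobramycin onto the plates. Although 1024 μg/ml sounds high, J2315 is intrinsically resistant, with an MIC in the hundreds of μg/ml. Rinsing and the thousandfold or greater dilution needed for counting will take any residue far below that.

So expect roughly 10^7 CFU per biofilm with tobramycin alone and 10^6 with tobramycin plus baicalin. Those are one-log and two-log reductions from the 10^8 control, or 90% and 99% killing, with baicalin giving a further tenfold drop that plating should readily resolve.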